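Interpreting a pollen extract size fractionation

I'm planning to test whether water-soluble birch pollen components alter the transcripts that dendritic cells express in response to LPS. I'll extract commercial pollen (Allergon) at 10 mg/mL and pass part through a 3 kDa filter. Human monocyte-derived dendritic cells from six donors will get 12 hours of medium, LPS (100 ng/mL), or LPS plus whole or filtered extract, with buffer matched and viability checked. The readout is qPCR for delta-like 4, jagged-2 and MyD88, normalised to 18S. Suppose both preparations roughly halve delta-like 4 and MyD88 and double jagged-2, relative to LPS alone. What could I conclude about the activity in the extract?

A 3 kDa membrane retains intact allergens, enzymes and most aggregated endotoxin, so similar effects before and after filtration point to small solutes. Contaminants from the filter would not explain the activity of the unfiltered extract. General toxicity or a shift in 18S also fits poorly, since viability is checked and jagged-2 rises while the other two transcripts fall.

Storage could alter commercial pollen, for example by oxidising its lipids. To make the finding purely a storage artefact, it would have to create essentially all of the activity. That is not excluded, but dry, cold storage slows such chemistry, and fresh pollen already contains small bioactive metabolites and oxidised lipids. A change in potency is more plausible. In either case, both preparations come from the same extract, so the size comparison holds. Fresh pollen would be needed only to extend the claim to natural exposure.

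The supported conclusion is that water-soluble components of nominally less than 3 kDa are sufficient to reproduce this extract's effect on LPS-stimulated dendritic cells, lowering delta-like 4 and MyD88 mRNA and raising jagged-2 mRNA. Intact protein allergens are not required. The pattern is compatible with reduced Th1-promoting capacity, but it does not identify the molecules, show that one compound causes all three changes, or establish an effect on T cells.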